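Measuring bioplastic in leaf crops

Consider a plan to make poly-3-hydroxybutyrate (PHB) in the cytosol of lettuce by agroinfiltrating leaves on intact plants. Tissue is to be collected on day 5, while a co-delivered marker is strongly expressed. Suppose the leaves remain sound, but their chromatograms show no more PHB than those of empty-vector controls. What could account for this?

Repeat the infiltration on day 5, using the same leaves and mixture, and measure on day 13. In Nicotiana benthamiana this yields quantifiable PHB, although a functional cytosolic pathway can read blank on days 3–5. Whether the extra time or the extra dose is responsible is unknown, so retain both. The early blank rests on limited evidence and is only a possibility in lettuce, which you can check by comparing the two harvest dates against identically treated controls. Do not classify the pathway as inactive from the day-5 sample.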